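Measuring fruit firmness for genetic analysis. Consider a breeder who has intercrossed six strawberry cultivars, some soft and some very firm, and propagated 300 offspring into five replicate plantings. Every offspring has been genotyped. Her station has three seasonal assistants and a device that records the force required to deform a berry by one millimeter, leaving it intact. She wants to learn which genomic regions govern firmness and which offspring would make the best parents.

Her most valuable step is to have the assistants rate skin and flesh separately by hand. Although the device looks more rigorous, its readings can be less heritable, predict less well and reveal few or no associations where trained ratings reveal many. The reason is unconfirmed, but deforming a whole berry may combine skin, flesh, size and turgor. Some loci also push skin and flesh in opposite directions, which one number cannot show.

The assistants should learn two nine-point scales in a shared session, using identical technique. Skin is rubbed with the thumb and rated from very fragile to very strong. Flesh is squeezed gently and rated from very soft to very firm. From every plot they take three ripe primary or secondary berries and assess them that day, noting both ratings, assessor and date. Device readings serve as a secondary trait and are collected beforehand, since handling softens the fruit.

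Each trait then receives its own mixed model:

score = genotype + picking date + assessor + error

Genotype is fixed, while date and assessor are random. Likelihood ratio tests decide whether these random terms and block are needed, as date can absorb block effects. Adjusted genotype means, weighted by replication, feed the genetic analyses. Substituting plot for genotype gives plot values.

Two criteria determine which method to retain. One is heritability, H² = Vg/(Vg + Ve/r), for genotypic variance Vg, residual variance Ve and r replicates. The other is the correlation between genomic predictions and held-out genotype means over about 100 random 80:20 splits. The device should replace the ratings only if it equals or exceeds them on both, however well the methods agree. Where many loci contribute, parents are better chosen by genomic prediction than by individual markers.

This advice has not been established across sites, seasons or devices, which makes her own comparison essential. Ratings may separate uniformly firm lines poorly, and compression might improve with more fruit or better temperature control. Destructive penetrometers are a separate case and deserve testing when berries can be spared.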